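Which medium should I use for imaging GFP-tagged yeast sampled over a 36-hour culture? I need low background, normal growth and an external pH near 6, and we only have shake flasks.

Use low-fluorescence synthetic medium, made from yeast nitrogen base without riboflavin and folic acid, with 2% glucose, your usual supplements and 100 mM MES adjusted to pH 6.2 with KOH. Filter sterilize it, because autoclaving raises the background and decomposes urea.

Ammonium uptake drives much of the acidification, so buy the base without ammonium sulfate and add 2.5 g/L each of ammonium sulfate and urea. Their pH effects largely cancel, whereas urea alone can slow growth. For nitrogen regulation studies, keep ammonium alone and expect more drift. Give ade2 strains about 100 mg/L adenine to suppress their fluorescent pigment.

Fill flasks to one fifth and shake at 200 rpm and 30°C. Run an untagged strain first to check background, growth and pH through 36 hours, reducing MES if growth lags or increasing it to 150 mM if pH drifts. Image in the culture's own medium, since fresh glucose can relocalize proteins within minutes in late samples.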